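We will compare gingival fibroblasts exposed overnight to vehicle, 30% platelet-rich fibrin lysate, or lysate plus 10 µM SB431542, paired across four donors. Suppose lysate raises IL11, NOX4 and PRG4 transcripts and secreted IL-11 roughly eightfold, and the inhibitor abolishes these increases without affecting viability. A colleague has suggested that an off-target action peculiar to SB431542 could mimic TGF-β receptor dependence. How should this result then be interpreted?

If I imagine that receptor dependence turned out to be the wrong conclusion, despite healthy cells and agreement across donors, the unseen step would be what the inhibitor actually blocked. Neither the vehicle nor the viability assay tells me that.

Could it be an unrelated kinase? At 10 µM, SB431542 can affect a few, such as RIPK2 and CK1 isoforms. But to mislead me, that action would have to erase an eightfold induction of three genes, along with secreted IL-11, while the drug's potent blockade of the TGF-β type I receptor, ALK5, was incidental. Platelets are rich in TGF-β1, all three genes are established TGF-β targets, and this is a standard concentration for blocking that response. I would need both a different inducer of the same genes and a coincidental block of its pathway. That seems unlikely, and a structurally unrelated ALK5 inhibitor would very probably give the same result.

I also consider that SB431542 inhibits the related receptors ALK4 and ALK7, so it cannot formally separate TGF-β from activin-type signaling. For that to change my reading, those ligands would have to supply most of the activity, which is improbable given how much TGF-β a platelet lysate contains. A TGF-β neutralizing antibody would matter if identifying the ligand became the aim, but the pathway conclusion doesn't have to wait for it.

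I would therefore interpret the result as good evidence that platelet-rich fibrin lysate induces IL11, NOX4 and PRG4 expression and IL-11 secretion in gingival fibroblasts through a response requiring TGF-β type I receptor kinase activity, most likely ALK5 responding to platelet-derived TGF-β. Other lysate components may modify the size of that response, but an off-target action peculiar to SB431542 is too remote an explanation to change the conclusion.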